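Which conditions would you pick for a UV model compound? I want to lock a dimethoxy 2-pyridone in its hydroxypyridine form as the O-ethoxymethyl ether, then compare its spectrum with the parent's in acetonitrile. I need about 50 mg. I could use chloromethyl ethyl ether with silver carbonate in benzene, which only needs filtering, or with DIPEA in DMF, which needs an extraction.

Best answer: Your first option takes a textbook selectivity and extends it to an unusual electrophile. Such rules summarise particular mechanisms, and outside them the competing site may take over, sometimes so cleanly that the reaction looks like a success.

The silver rule describes ordinary alkyl halides. Chloromethyl ethyl ether can defy it, probably owing to its oxocarbenium character. You could end up locking the ring in the pyridone form, and assigning that spectrum to the opposite tautomer.

Take the DMF route. On this kind of ring, silver carbonate can give nothing but N-alkylation, and benzene favours nitrogen even without silver. DIPEA in DMF gives roughly 4:1 in favour of oxygen, though that figure rests on little evidence. The isomers differ chemically too: in benzylic lithiations with LDA, the N-isomer can develop the normal purple colour and still give no ketone adduct.

Use dry DMF at 0.3 M, 2 equivalents of DIPEA and 3 of the chloride (a volatile carcinogen), for 3 hours at room temperature. Separate the isomers on silica, and record your UV spectrum on the one with a methylene carbon near 91 ppm.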